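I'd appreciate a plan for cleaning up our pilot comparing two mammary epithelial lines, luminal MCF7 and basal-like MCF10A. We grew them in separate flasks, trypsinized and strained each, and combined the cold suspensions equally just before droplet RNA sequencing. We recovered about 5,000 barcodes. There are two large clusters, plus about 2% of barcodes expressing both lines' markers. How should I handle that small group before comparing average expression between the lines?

The standard approach takes the expected doublet rate from the loading table, whose weakness is that it counts only chance co-encapsulation. When two cell types grow joined in an epithelium, undigested pairs can lift estimates to roughly 30%. Your lines grew in separate flasks, however, so no junctions between them could have survived digestion. The table is appropriate for your mixed group.

Look up the rate for your kit and recovery. If it is 4%, an equal mixture predicts cross-line doublets in 2 × 0.5 × 0.5 × 4% = 2% of barcodes, which matches what you describe.

Apply your normal quality filters and run DoubletFinder using the loading-based expectation, with pN = 0.25 and pK chosen by sweep. Check that the mixed barcodes are flagged and have elevated counts, then remove them as ordinary doublets. You have no reason to raise the expected rate.

Any leftover pairs from within one flask carry only that line's RNA and should barely change its normalized average. Record the exclusions and continue with your comparison.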